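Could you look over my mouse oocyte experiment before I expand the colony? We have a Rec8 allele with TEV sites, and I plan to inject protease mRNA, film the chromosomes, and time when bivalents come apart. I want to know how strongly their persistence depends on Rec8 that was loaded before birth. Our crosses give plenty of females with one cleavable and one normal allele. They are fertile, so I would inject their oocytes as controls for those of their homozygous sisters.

Take your controls from the homozygous females, and inject them with mRNA for catalytically dead TEV, which leaves all Rec8 intact.

Heterozygous oocytes also loaded cleavable Rec8 before birth. Cutting it now may loosen bivalents even if one normal allele could have built sound ones alone. With that baseline, you could miss something like half the effect.

Film heterozygotes as a partial-cleavage group, splitting them between active and dead protease as well. Not every lab sees an intermediate phenotype, and comparing those two sets of separation times will tell you whether you do.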